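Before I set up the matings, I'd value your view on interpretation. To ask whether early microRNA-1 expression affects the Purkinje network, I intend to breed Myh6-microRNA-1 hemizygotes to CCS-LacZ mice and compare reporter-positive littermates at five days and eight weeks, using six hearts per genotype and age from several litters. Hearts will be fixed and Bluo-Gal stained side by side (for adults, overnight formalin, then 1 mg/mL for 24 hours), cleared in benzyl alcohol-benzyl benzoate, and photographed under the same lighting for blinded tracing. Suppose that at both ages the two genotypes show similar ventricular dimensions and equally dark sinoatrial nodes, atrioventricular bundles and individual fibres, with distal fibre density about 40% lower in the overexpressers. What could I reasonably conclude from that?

The readout is blue fibres, so my first question is whether you could trace 40% fewer simply because they were harder to see. Overnight formalin can reduce β-galactosidase activity, and substrate penetrates adult hearts imperfectly. But the genotypes are processed together, the Purkinje network lies close to the endocardial surface, and the deficit also appears in small five-day hearts. Processing is a poor explanation.

Might microRNA-1 just turn down the reporter? Then I'd expect paler nodes and bundles, and especially paler remaining fibres, with the finest fading out of view. Yours would be equally dark. The big structures could be saturated with stain, but comparable individual fibres make general dimming unlikely.

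Could the same network be spread over a larger heart? Similar ventricular dimensions argue against that. Littermates from several litters and blinded tracing cover background and scoring bias, and six hearts per group should reveal a difference this large if variation is moderate, with each heart counted as one observation.

Then there's the timing. Myh6 is active in the embryonic heart and rises strongly in the ventricles around birth, while the network is still forming. A deficit present at five days and no larger at eight weeks points to something established early, without later catch-up or progressive loss. It wouldn't tell you whether proliferation, recruitment or early survival was affected, or whether conduction is slower, which are questions for follow-up work.

So I'd set up the matings. With that result, you could reasonably conclude that premature microRNA-1 overexpression in cardiomyocytes produces a hypoplastic distal Purkinje network, evident by five days and persisting into adulthood, with the sinoatrial node and atrioventricular bundle grossly preserved.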